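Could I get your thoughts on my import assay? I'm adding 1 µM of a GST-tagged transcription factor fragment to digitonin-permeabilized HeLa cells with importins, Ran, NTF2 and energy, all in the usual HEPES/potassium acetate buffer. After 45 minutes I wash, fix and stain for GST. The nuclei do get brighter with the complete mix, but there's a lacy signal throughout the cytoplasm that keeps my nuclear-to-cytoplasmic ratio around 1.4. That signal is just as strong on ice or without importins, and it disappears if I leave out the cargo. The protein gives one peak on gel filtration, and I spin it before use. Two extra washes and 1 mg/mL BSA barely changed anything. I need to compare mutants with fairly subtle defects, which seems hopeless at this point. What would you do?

I'd try 0.01% Triton X-100 in the import mix first. Signal that persists on ice and without importins means your cargo is sticking to what's left of the cytoplasm, and your controls argue against antibody background and preformed aggregates. Trace Triton can suppress this while sparing the nuclear envelope, but higher doses open nuclei, so dilute accurately. Test 10 mg/mL BSA, ten times your current dose, alongside as a fallback.

After the full incubation, check that nuclei exclude a dextran near your cargo's size and an antibody to a nuclear protein such as PARP, staining without detergent. Use 0.25% Triton as the leaky control. If nuclei leak, reduce the Triton or use BSA.

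Also titrate the cargo to 100, 250 and 500 nM with importins held constant, since 1 µM may exceed their capacity. Preincubate cargo with a slight excess of importins for 15 minutes on ice to cover the NLS.

If sticking persists, the likeliest culprit is a basic patch, such as the DNA-binding domain or NLS, binding RNA on the ER or the cytoskeleton. Run a few coverslips without importins. Compare your usual conditions with two brief washes in 300 mM potassium acetate, pretreatment with 50 µg/mL RNase A for 10 minutes, and 0.1 mg/mL tRNA added with the cargo. Improvement with salt suggests charge, while improvement with RNase implicates RNA. Keep RNase as a diagnostic, and adopt salt or tRNA if wild-type import holds up. If none helps, try importing in cytosol.

Failing that, remove the GST, whose dimerization can turn weak binding into something that survives washing. I'd use MBP with monomeric GFP, which limits passive entry and needs no staining. Drop the DNA-binding domain if it isn't part of the import signal.

Your comparison may be workable even with the background. Measure mean nuclear intensity in a confocal midsection, using a DAPI mask shrunk away from the rim, and subtract each mutant's own no-importin control. After washing, the cytoplasmic signal mostly reports stickiness, so dividing by it could make a less sticky mutant look better at import.

Finally, 45 minutes is probably on the plateau, where subtle defects vanish. Try 2, 5, 10 and 20 minutes at room temperature and compare initial slopes, with wild type in every run.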